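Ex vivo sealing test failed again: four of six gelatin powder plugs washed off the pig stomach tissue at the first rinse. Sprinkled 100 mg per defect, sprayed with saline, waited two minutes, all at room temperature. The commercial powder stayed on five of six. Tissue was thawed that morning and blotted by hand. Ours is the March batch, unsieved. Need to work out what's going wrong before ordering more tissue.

My best bet is that the powder isn't hydrating into a coherent plug against the tissue. Spraying a loose 100 mg heap can gel the top and leave the base dry, and unsieved powder makes that worse, as fines block the water while coarse grains barely join. Try a cut of roughly 50 to 150 µm, applied in two or three thin layers with a measured amount of saline, starting around 3 µL per mg. Then press for 30 to 60 seconds with a 100 g weight over plastic film.

Next is the tissue surface. Gelatin is much less tacky at room temperature, and thawed stomach sheds mucus that takes the plug with it. Warm the tissue to 37 °C, wipe off loose mucus if you're on the mucosal side, and blot with a fixed weight and time. Bear in mind that uncrosslinked gelatin will melt at that temperature.

The third possibility is the material. The March batch may have picked up moisture or be too crosslinked to cohere, which calls for a fresh or more lightly crosslinked lot. High vacuum drying can also slow the wetting of uncrosslinked gelatin beads, though that may not matter in a sprinkled plug. If yours was dried that way and a 20 µL water drop takes several seconds to sink in, try an air-dried lot. Plain gelatin also adheres weakly to wet tissue, so check whether the commercial powder has a reactive or mucoadhesive ingredient that yours lacks.

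You can separate these on leftover scraps or wet sausage casing. Compare your current method with layering and pressing, then add sieving, then warming, with three of each and an identical rinse, such as 10 mL over ten seconds from a fixed height. Include the commercial powder and a fresh batch if you can. Turn over every failed plug: a dry underside means poor wetting, a slurry means poor cohesion or excess saline, and an intact gel that slid off means poor adhesion.

Order more stomach once one condition holds about as well as the commercial powder. If well-formed plugs still slide off, try blending in a mucoadhesive such as carbomer or chitosan.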